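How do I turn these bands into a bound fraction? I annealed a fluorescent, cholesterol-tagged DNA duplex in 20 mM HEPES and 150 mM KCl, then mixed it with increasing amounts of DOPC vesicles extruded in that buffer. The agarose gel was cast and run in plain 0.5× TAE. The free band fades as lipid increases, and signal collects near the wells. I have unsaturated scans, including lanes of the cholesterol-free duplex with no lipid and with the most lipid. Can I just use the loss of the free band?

Best answer: Yes, the ordinary calculation suits your experiment.

Loss of the free band can mislead when the sample or gel contains magnesium, as it usually does with DNA origami. Magnesium bridges DNA to zwitterionic lipid headgroups, so DNA can travel with vesicles without being anchored. In that case, you would remove it from the sample, vesicles, gel and running buffer, and support the origami with about 500 mM NaCl.

Your duplex and vesicles are in HEPES and KCl, and your gel and tank contain plain TAE. No stage supplies a bridging ion, so you need no buffer exchange and can analyze the scans you have.

1. Draw an equally sized box around the free-duplex position in every lane.
2. Integrate each box and subtract the background from a nearby empty area.
3. Call the tagged duplex's intensity without lipid I₀, and its intensity at each lipid concentration I. The lanes must have received equal amounts of DNA.
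4. Calculate the bound fraction as 1 − I/I₀. Use the free band because material in the wells can be lost during handling.
5. Compare your two cholesterol-free lanes. Their bands should match in position and intensity, within loading error. Labs report mixed results with such assays, so this routine control is your check on your own system.
6. Plot the bound fraction against lipid concentration, and repeat with independent mixtures to estimate the scatter. Include a longer incubation to see whether binding has leveled off.

If the control stays put while the tagged duplex shifts progressively, report cholesterol-dependent membrane association under your buffer conditions. The gel does not reveal how the duplex sits at the bilayer.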